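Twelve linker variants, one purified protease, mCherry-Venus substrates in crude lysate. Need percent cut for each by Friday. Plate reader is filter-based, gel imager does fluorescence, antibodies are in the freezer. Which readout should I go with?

Go with in-gel fluorescence on unheated samples. It separates cut from uncut substrate, ignores most lysate proteins and gives you all twelve percentages in a day, with no transfer or antibody bias.

Match the lysates by mCherry fluorescence, and leave out any inhibitors that hit your protease. Pilot one variant with a threefold enzyme dilution series, then choose a dose giving roughly half cleavage in 30 minutes. Digest all twelve in 20 µl reactions, sampling at 10, 30 and 90 minutes so that fast linkers don't all tie at completion. Give each a no-protease control for the longest time, because lysate can cut linkers by itself.

Stop with a suitable inhibitor and ordinary SDS sample buffer, and do not boil. Heat destroys the fluorescence and partly breaks mCherry at its chromophore, creating extra bands. Check in the pilot that digestion really stops, since some proteases stay active in SDS. Run a 12% gel cool at about 120 V and scan it straight away, unfixed and unstained, with Cy3 or Texas Red settings for mCherry and Alexa 488 settings for Venus. Folded proteins run off their nominal sizes, so use uncut and fully digested samples as markers.

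Calculate percent cut as free mCherry divided by free plus full-length, using unsaturated bands in the red channel, and report the no-protease value alongside. Red is the better channel because FRET quenches Venus in the intact fusion, which would inflate the apparent cleavage. Three independent digests at the most informative time point should be enough.

The plate reader is better if you need kinetics and have filters for exciting Venus near 500 nm and reading at about 535 and 610 nm. Each variant then needs its own uncut and fully cut standards, because the linker changes the starting FRET. Keep the antibodies for substrate too dilute to see on the gel, using anti-GFP to detect the Venus half, since anti-mCherry blots can underestimate cleavage severalfold. Free Venus might be undercounted too, so blot equal amounts of uncut and fully digested substrate alongside. With k as the fully cut signal divided by the uncut signal, the fraction cut is free/(free + k × full-length).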